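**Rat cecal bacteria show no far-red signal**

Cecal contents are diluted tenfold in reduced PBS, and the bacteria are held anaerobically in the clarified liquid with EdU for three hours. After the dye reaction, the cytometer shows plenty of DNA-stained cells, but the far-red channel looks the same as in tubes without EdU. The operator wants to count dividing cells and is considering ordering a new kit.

Test the medium before replacing reagents. Dilute gut supernatant probably cannot sustain replication, leaving nothing for the dye to detect. Repeat the incubation in supernatant alone, pure reduced BHI with hemin, and a 1:1 blend. If broth labels and supernatant does not, the chemistry works. Use the blend if it roughly matches broth. That ratio comes from mouse feces, so if it falls short, titrate broth in 25% steps and take the least that suffices. Counts then represent replication potential in that medium rather than division within the cecum.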